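An almost empty chromatogram suggests that a bacterial reactor culture made no peptide. Yet dissolving the same culture liquid in detergent can reveal plenty on a gel. The product is probably enclosed in vesicles that the usual acid extraction fails to open.

Similarly, protein aggregated on beads yields fewer identifications after cool overnight digestion than after a short, hot protocol, possibly because the enzyme cannot penetrate the aggregates. In each case, what seems missing may only be out of reach.

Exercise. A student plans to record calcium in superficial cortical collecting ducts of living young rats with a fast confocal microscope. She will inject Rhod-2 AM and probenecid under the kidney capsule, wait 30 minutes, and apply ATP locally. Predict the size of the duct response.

Solution. Detection requires a reagent to penetrate surrounding material, and incomplete penetration biases a result downward. The dye stands in for the acid or enzyme, and the ducts for the enclosed protein. A weak or absent signal is plausible, and would understate their sensitivity.

Mouse collecting ducts stay almost unlabelled by this route despite anion transport inhibition, probably from poor access. Rats may behave likewise. Heat and detergent are unsuitable in living tissue, so she should introduce about 10 µM dye by distal tubular or interstitial micropuncture. Brighter duct cytoplasm than with subcapsular loading would support the suspicion. She should then compare ATP with vehicle, using equally long baselines, because spontaneous peaks, about threefold in flowing mouse ducts, can imitate a response.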